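You might see one virus strain growing poorly in airway cultures and call it less fit, since both strains went in at equal infectious doses. Yet the deficit can vanish with a lower dose or an independently prepared stock. The original probably carries defective particles, which hinder growth but aren't counted by titration.

Now visit a diagnostic laboratory. The bacterium Stenotrophomonas maltophilia can test oxidase positive with one manufacturer's product and negative with another's, and that entry alone can make software misname it. Nobody knows why the products disagree. What links these cases is that a quirk of the preparation is read as a trait of the organism.

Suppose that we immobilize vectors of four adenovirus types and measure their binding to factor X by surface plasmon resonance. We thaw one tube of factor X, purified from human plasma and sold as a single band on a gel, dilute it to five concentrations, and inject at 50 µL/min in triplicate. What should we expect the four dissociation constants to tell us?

Notice that every number depends on one preparation, described only by its main ingredient. Whatever else it contains goes into every replicate, and cancels out only if all samples react to it alike.

Our uncounted passenger is factor Xa, the active protease, which a gel can miss just as titration misses defective particles. And as with the oxidase test, only certain subjects give trouble. That much comes from practical experience, while the proposed explanation, capsid cleavage, is unproven. So expect constants that may repeat nicely and still include an artifact of unknown size and direction, which we would mistake for a difference between capsids.

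Because trace Xa disturbs some types and not others, sharing a tube doesn't guarantee a fair comparison. Before any vector sees the factor X, add the irreversible inhibitor GGACK to 125 µM and leave it for 30 minutes on ice. Dialyze at 4°C into calcium-containing assay buffer to remove free inhibitor, measure the protein again, and only then make your five dilutions.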